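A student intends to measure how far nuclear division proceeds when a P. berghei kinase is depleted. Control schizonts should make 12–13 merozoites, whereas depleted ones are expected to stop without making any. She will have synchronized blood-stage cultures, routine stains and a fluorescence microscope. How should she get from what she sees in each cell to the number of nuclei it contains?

Counts arise from three events: DNA is copied, chromosome sets separate within an intact envelope, and the nucleus divides. Separate DNA spots can therefore exist before separate nuclei do.

1. Let a cell hold C segregated sets in N nuclei. Every nucleus has at least one set, so C ≥ N.

2. Assume Hoechst resolves each set. The number of foci is then H = C.

3. Assume Giemsa shows whole nuclei but may lose m of them by merging neighbors. Its count is G = N − m.

4. Subtraction gives H − G = (C − N) + m. This leaves out differences in preparation and imaging, which could also contribute.

5. In fully segmented controls, each nucleus has one genome, so C = N. The stains should agree there, and a mismatch calls for corrected scoring.

6. Now imagine an arrested cell with H = 12 and G = 6. Six nuclei with two sets each would fit, and so would twelve nuclei merged in pairs. Shared nuclei are the likelier explanation, but the counts cannot prove it.

7. Such a cell lands above a threshold of ten with one stain and below it with the other. The effect can be large: in late pbsip2 conditional knockout cultures, over a third of schizonts can pass that threshold by Hoechst, against a few percent by Giemsa. The kinase mutant must therefore be checked before H is taken for N.

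8. Measure H and G blind on the same late cultures with identical bins, comparing each with its own control. Assess replication separately by Hoechst flow cytometry, where control-like DNA content argues against a large defect but allows a modest one.

9. Determine which term explains any gap with an envelope marker or electron microscopy. Foci sharing an envelope mean C > N, while individually enclosed foci point to Giemsa undercounting.

She should report H as Hoechst foci and G as Giemsa nuclei, and rest any firm statement about the final division on the envelope images.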